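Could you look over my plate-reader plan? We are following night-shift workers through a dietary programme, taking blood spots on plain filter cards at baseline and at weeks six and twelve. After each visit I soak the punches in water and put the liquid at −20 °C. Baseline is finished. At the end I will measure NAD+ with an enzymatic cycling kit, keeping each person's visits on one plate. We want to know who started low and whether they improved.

Change the storage step before your next visit. NAD+ in a water eluate can increase roughly one-and-a-half to nearly threefold over a couple of months at −20 °C, probably through blood enzymes that survive drying. This happens in the tube, so a plate reader is affected too. Your baselines will wait longest, which could hide both low starting values and real improvement.

1. Inactivate enzymes before storing anything. Mix each 50 µL of new eluate with 100 µL of acetonitrile, or collect on guanidinium-coated cards. Both chemicals can inhibit your kit's enzymes, so confirm spike recovery after cleanup or dilution.
2. Keep cards cold and elute them soon, because NAD+ declines on paper.
3. Test cards and extracts separately over your real storage times, using several donors, some with low NAD+. Accept stored values within 85–115% of initial ones. This matters because the time course is unknown.
4. Compare the full procedure with matched blood extracted immediately.

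Your existing baselines cannot rule out deficiency, and neither fresh standards nor a blanket correction will rescue them. Use spare spots if their storage is validated, or enrol new participants for the baseline comparison.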